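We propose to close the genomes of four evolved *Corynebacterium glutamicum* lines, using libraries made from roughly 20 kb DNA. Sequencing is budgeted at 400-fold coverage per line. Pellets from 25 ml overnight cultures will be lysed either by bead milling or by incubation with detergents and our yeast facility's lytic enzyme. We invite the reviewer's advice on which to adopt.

Coverage is the customary objection, but 400-fold is ample.

The harder question is whether to reject a reagent whose principal substrate is missing. That is safe only if it has no other activities, and commercial enzymes frequently do.

Zymolyase carries protease along with its glucanase, and this may assist detergents against a wall containing no yeast glucan. Rejecting it would leave the applicants with milled fragments of perhaps 2–8 kb, since detergents alone fail on this species.

I favour the second route, with Zymolyase specified, because it can deliver about 20 kb. Each pellet should receive 30 units of the 100T grade in 2 ml of 250 mM NaCl, 2 mM EDTA, 5 mM DTT, 1 mg/ml RNase A and 2% each of SDS, Triton X-100 and Tween-80. Incubation should run for 30 minutes at 50°C and then 3 hours at 37°C, followed by gentle phenol–chloroform extraction. As the evidence extends to a single isolate, first process one line with and without enzyme and confirm the fragment size.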